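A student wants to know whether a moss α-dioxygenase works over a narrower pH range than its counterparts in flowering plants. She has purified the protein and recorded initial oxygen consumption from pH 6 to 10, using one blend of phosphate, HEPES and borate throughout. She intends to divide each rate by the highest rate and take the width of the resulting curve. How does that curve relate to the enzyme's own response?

First replace the blend with single 0.1 M buffers: acetate at pH 6, Tris–HCl at 7–9 and glycine–NaOH at 9–10.

To see why, write the observed rate as v(pH) = a(pH) × b(pH), where a is uninhibited activity and b is the fraction the buffer spares. Phosphate and certain sulfonates, reportedly including HEPES, can push b far below one for α-dioxygenases. Dividing by the maximum cancels b only if it is constant, yet protonation can change it.

At equal pH, however, a cancels, giving v₁/v₂ = b₁/b₂. Because evidence spans few enzymes, measure this ratio wherever buffers overlap. Departures from one expose buffer effects.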